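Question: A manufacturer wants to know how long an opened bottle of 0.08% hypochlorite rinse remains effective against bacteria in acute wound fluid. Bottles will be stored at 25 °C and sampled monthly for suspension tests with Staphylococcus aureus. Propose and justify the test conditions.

Model answer: A test liquid must represent a biological one, and targets removed from their natural surroundings often become easier to destroy. Unheated SDS detergent, for example, strongly inactivates free hantavirus but can fail on infected cells, possibly because cell material shields it.

Here the shelter is exudate, whose peptides probably consume chlorine. Low albumin alone overstates killing relative to equally diluted exudate, so ageing bottles could pass for too long. Albumin plus erythrocytes can overcorrect and fail useful bottles.

The load should therefore imitate exudate's composition, which matters more than its total protein. Suspend the bacteria in broth containing 20 g/L peptone, hold one volume with one of 3 g/L albumin for two minutes, and add eight of rinse, giving 2 g/L peptone and 0.3 g/L albumin. Neutralize at 1, 5 and 15 minutes. Since validation is sparse, check the proposed expiry in pooled acute exudate.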